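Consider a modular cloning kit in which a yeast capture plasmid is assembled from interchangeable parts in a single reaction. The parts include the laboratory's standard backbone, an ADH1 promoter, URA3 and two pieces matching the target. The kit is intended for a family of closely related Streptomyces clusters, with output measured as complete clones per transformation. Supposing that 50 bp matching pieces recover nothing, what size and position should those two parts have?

The parts should be 1 kb arms flanking the entire cassette: left arm, promoter, short cut-site linker, URA3, right arm. Enlarging hooks between promoter and gene fails because that interval tolerates only about 130 bp, and omitting counter-selection lets empty plasmid dominate. The assembled plasmid is opened at the linker and introduced with digested genomic DNA into ura3 spheroplasts. Under selection for the backbone marker on 5-fluoroorotic acid, reclosure is lethal, whereas replacement of the cassette by the cluster permits growth. Most clones are correct. Accept those in which PCR detects both boundaries and the center.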